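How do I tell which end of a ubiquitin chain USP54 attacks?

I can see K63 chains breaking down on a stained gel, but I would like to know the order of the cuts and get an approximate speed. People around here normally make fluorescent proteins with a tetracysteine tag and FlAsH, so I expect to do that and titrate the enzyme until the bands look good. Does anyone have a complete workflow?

The bands in this assay arise when a trimer splits into a dimer and a monomer, and only the piece retaining the labeled end glows. Its size tells you the bond. Its rate of appearance, however, reflects the enzyme working in the presence of your dye, and FlAsH impairs USP54. Titrating until the gel looks good would bury that effect. Use TAMRA–maleimide instead. Cleaning up FlAsH chains is no sure fix, as it is unsettled whether the free or attached dye is responsible.

Start with a ubiquitin that has its last glycine swapped for a short extension carrying one cysteine, which forces it to sit at the proximal end. Mix a tenfold excess with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP. Keep this at 37 °C until no diubiquitin remains, and collect the triubiquitin by cation exchange.

Give the product an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS plus 1 mM TCEP. Quench using 5 mM DTT, then dialyze and run a size-exclusion column.

Next comes the check you should never skip. Pick your enzyme level with unlabeled chains, and see by Coomassie whether the fluorescent ones keep up under identical conditions. If they fall behind, resist adding enzyme. Try tagged chains lacking dye, and plain chains with dye added, to identify the culprit.

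A sensible first run is 3 µM chains and 300 nM USP54 at room temperature in PBS containing 5 mM DTT. Spread samples over 1 to 60 minutes, moving earlier if you miss low conversion. Use a 4–12% Bis-Tris gel, and capture TAMRA before applying Coomassie.

Expect glowing monomer and dark dimer early, meaning the proximal bond went first. Glowing dimer would mean a distal cut. Dimer builds up because USP54 handles it more slowly. Finally, fit the proportion of trimer left to exp(−k_obs·t), and quote that as an apparent rate.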